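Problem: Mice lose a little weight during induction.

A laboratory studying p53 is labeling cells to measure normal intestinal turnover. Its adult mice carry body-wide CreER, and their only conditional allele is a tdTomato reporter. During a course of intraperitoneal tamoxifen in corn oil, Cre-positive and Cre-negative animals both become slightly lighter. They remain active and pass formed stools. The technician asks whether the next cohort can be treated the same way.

Assessment: The injection route becomes a concern when the induced allele heightens stress responses, as E3-dead MDM2 does by letting p53 accumulate. Abdominal dosing can then damage the intestine only in mutants, and subcutaneous dosing is needed to judge the genotype fairly. Here, Cre switches on only a fluorescent label, so nothing primes p53. A small dip shared by both groups fits the familiar effects of tamoxifen and handling.

Action: Continue with the approved intraperitoneal schedule.

1. Check the stock concentration and confirm that the injected volume equals dose divided by concentration. For example, 2 mg at 20 mg/mL requires 100 µL.
2. Use clean, fully dissolved stock and correct injection technique.
3. Weigh daily until the animals recover, and offer moistened food if needed.
4. Confirm labeling in intestinal sections, and keep dosing consistent across cohorts.

Ask veterinary staff to examine any mouse with continuing weight loss, a swollen abdomen or a hunched posture, and apply the usual humane endpoints. Otherwise, the next cohort can proceed without a comparison of routes.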